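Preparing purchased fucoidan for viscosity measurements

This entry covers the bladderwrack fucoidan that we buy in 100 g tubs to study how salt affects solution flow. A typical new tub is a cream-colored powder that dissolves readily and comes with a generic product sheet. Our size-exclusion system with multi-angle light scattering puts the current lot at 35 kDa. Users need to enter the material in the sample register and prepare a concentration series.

Establish that the lot contains fucose and sulfate before purifying or using it. A tub without detectable fucoidan can still yield a convincing molecular weight, and its low viscosity could then be misread as polymer behavior. Skip the testing only if that lot has been independently characterized.

1. Sample the powder as delivered, because dialysis would remove small components that you need to see. Include a verified fucoidan for comparison if possible.

2. Record an infrared spectrum as a quick screen. Absence of the sulfate band at 1210–1260 cm⁻¹ is a serious warning. Absorption near 1620 cm⁻¹ suggests uronic acids. Give little weight to 1000–1100 cm⁻¹, where mannitol also absorbs.

3. Release the sugars by treating 10 mg with 2 M trifluoroacetic acid at 120 °C for two hours. Dry, redissolve and filter the sample. Analyze it by anion-exchange chromatography with pulsed amperometric detection, using fucose, glucose, mannitol and uronic acid standards. Fucose should be prominent, whereas mannuronic and guluronic acids point to alginate.

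4. Run an unhydrolyzed aliquot to identify free sugars. Express all amounts per gram of powder, because a share of the detected sugars is not mass purity.

5. Determine carbon and sulfur by combustion, turning to plasma emission spectrometry for trace sulfur. Calculate sulfates per sugar as 2.25 × (%S/%C), which assumes six-carbon residues and that all sulfur is bound sulfate. Fucose-rich material may approach one, and unsulfated material lies near zero. There is no validated cutoff, so compare with your reference.

6. Require all three methods to agree, since each answers only part of the question. Replace lots without fucose or sulfate, and register those dominated by other substances as mixtures. Outsource any test we cannot run.

7. Interpret the molecular weight last, because it is meaningful only for a known substance. Until then, enter "sold as fucoidan, identity unverified," with the lot number and mass concentrations only. Each verdict applies to that lot alone.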